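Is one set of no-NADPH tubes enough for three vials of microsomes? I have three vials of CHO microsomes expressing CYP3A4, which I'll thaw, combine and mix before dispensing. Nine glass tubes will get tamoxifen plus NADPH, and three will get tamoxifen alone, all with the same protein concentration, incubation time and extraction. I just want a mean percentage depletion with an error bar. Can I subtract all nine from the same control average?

Yes, you can. The time to worry is when the control tubes and reaction tubes hold different preparations. Tamoxifen disappears without NADPH, and human liver microsomes lose tens of percentage points more of it than CHO microsomes do. Borrowing a control across that divide can produce turnover where there is none, or cover up turnover that is real.

You are combining your vials before dispensing, so all twelve tubes contain the same suspension. Any differences among the original vials are mixed away. With identical handling, the expected background loss is the same in every tube, regardless of what causes it. Your three controls already belong to the preparation you are testing, and you need no extra recovery comparison.

Average the drug remaining in the controls, subtract the average remaining in the nine reactions, divide by the amount added, and multiply by 100. Include the scatter from both groups in your error bar, and describe a difference inside that scatter as unresolved. List the measured concentrations next to the nominal dose, and run the twelve tubes as you have laid them out.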